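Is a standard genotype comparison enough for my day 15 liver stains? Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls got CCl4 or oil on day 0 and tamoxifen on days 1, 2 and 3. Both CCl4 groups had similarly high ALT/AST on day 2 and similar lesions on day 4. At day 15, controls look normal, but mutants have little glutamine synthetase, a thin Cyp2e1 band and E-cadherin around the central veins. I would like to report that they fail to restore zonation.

The usual first move is to quantify each domain and compare genotypes, and that is right for your experiment.

It would mislead if Wls had been deleted ahead of the CCl4. Such mice can remain apparently uninjured while keeping some Cyp2e1, so their later sections say nothing about repair. Your tamoxifen started on day 1, which means the dose reached normally zonated livers. The matching enzymes and lesions confirm that both groups had comparable damage to recover from.

Code the slides, measure the three markers around several central veins per animal, and treat each mouse as one replicate. Analyse genotype and CCl4 treatment together, showing individual values and confidence intervals. Plot the oil groups alongside so readers can see what deletion does alone. Perivenous E-cadherin is normal during days 2–5 of repair, but its persistence at day 15 supports your interpretation.

If the measurements agree with what you see, report that endothelial Wnt secretion is needed to restore zonation. Keep the wording broad, since this driver targets both sinusoids and central veins.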